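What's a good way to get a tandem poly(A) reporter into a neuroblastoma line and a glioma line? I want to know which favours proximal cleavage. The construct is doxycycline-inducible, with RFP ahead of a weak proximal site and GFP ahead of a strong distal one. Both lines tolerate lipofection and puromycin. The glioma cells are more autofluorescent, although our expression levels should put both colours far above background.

Best answer. Autofluorescence is what people usually ask about, but it matters little with signals that far above background. The consequential detail is that the cell line is your variable, so the introduced gene has to experience whatever makes those cells different.

A gene that remains outside the genome may do that poorly. It can respond to sequence changes and drugs while giving similar answers in cells whose own genes behave differently. Processing is coupled to transcription, so chromatin or elongation might be involved, as might copy number, but none has been tested. If you simply lipofect and read, you risk underestimating the distance between your lines and calling a tie. The evidence covers only a couple of lines, so you couldn't correct the figure afterwards.

Integrate with piggyBac, which can expose differences in poly(A)-site choice that the same reporter misses in transient form. Clone it between the repeats, supply rtTA and puromycin resistance, and build a control without the proximal site. Co-transfect with transposase, making three independent polyclonal pools per construct in each line. Select for about two weeks, until an unselected culture given no transposase stays dark on induction. Induce both lines together and read at about 48 hours. Take median log2(RFP/GFP) in RFP-positive cells and subtract each line's control. The higher value means more proximal usage, which you should check against endogenous isoform ratios, including intronic sites.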